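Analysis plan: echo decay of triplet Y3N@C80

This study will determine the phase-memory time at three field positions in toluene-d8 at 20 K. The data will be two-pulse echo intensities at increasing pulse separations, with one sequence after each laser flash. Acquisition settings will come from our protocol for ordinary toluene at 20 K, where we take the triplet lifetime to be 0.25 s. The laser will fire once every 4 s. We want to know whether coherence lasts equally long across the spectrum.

The existing laser timing will be retained. Changing to a deuterated glass calls for a fresh lifetime measurement when flashes are less than about ten lifetimes apart, because the triplet may last longer and carry over into the next shot. For Y3N@C80, the apparent increase is about a third. Our 4 s interval is sixteen lifetimes, judged in the protonated form of the same solvent at the same temperature. Even a doubled lifetime would leave eight lifetimes between flashes and a surviving fraction of exp(−8), well under 0.1%.

The work will proceed as follows.

1. Degas the solution, seal the tube and freeze it by the standard procedure. Let it settle at 20 K before tuning the resonator.
2. With one flash every 4 s, record an echo-detected field sweep. Choose three positions on distinct features of the triplet spectrum, and record a dark sweep to identify any background signal.
3. Optimise the microwave pulses at each position. Keep the laser energy and the delay after the flash fixed throughout.
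4. Increase the pulse separation t until the echo reaches the noise, using the usual phase cycle. Collect three separate traces at each field, alternating among the fields so that slow drift affects them similarly.
5. Subtract any dark contribution and fit each trace to V(t) = V₀ exp[−(2t/Tm)^n], where Tm is the phase-memory time and n is the stretching exponent. If nuclear modulation is visible, fit the envelope in the same way for every trace.
6. Tabulate the mean Tm, its scatter and n for each field, stating the temperature, the matrix and its isotopic composition.

If the differences between fields clearly exceed the scatter among repeats, we will report a field-dependent phase-memory time. Otherwise, we will report one common value for the three positions.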